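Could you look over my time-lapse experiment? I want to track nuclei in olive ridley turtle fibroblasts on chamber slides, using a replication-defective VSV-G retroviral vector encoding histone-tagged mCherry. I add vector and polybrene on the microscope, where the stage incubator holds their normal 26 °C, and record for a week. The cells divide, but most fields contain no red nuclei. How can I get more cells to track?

Give infection its own temperature setting. Mammalian retroviral vectors deliver poorly at 26 °C, even when the cells thrive there. Add vector under biosafety level 2 conditions, hold the slides at 37 °C in humidified 5% CO₂ for 12–20 hours, then change the medium and begin imaging at 26 °C. Sea turtle fibroblasts can tolerate one warm night, but do not extend it through the recording. Evidence across species is thin, so first compare warmed and unwarmed spare slides for red nuclei and continued division.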